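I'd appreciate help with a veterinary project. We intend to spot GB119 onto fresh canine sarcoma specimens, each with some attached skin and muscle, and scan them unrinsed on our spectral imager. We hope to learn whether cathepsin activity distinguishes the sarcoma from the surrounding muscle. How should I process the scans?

Normally you would fit one Cy5 spectrum, but that cannot separate leftover probe from activated probe. On mouse tumor their spectra differ, judging by a solitary, unquantified example. Whether that carries over to dogs is unknown.

Collect intact references from a tube and skin immediately after spotting, and an activated reference from sarcoma at its brightest. Remove autofluorescence, fit both alongside tissue and stage, and measure only the activated component. Check suppression on separate tumor with 100-fold excess GB111-NH2 in every run.

If dropping the intact component hardly alters tumor, muscle and inhibitor readings, return to one baseline-corrected spectrum. Otherwise, use both.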